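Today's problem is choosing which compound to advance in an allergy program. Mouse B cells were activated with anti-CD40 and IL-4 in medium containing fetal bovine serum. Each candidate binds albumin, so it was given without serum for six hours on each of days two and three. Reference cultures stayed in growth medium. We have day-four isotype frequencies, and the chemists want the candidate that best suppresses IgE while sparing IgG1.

Before ranking anything, notice that an inert compound could show exactly the desired profile. Serum contains glucocorticoids, which help these cells switch to IgE. Take serum away twice for six hours and IgE drops, with little change in IgG1. Comparing against the reference cultures credits that drop to the chemistry.

A vehicle control given the same pulses is essential, but on its own it still tests the candidates in cells short of a normal IgE signal. So restore the signal. Add dexamethasone during both exposures, trying several doses around 100 ng/mL, roughly 255 nM. It brings no protein to bind your compounds.

Using cells from the same mouse and matched washes, measure the IgE percentage with continuous serum, C, unsupplemented pulses, U, and supplemented pulses, S. Choose the dose for which (S − U)/(C − U) is near one, since overshooting is possible. Now retest every candidate against vehicle at that dose and rank them. Remember that this ranking concerns mouse cultures, and that activity in human cells or whole animals needs its own test.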